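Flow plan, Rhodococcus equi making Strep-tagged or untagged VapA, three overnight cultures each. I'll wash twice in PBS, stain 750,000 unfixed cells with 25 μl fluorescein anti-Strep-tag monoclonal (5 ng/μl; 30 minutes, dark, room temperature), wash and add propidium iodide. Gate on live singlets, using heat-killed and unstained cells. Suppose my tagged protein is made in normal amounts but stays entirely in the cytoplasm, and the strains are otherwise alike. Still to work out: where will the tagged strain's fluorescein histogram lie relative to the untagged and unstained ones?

The stain supplies 125 ng of IgG, roughly 33 nM or 700,000 molecules per bacterium. A cell surface accommodates only tens of thousands, so antibody will not run out, and the question is what it can reach.

Entry into cells could mimic surface staining. However, a 150 kDa antibody cannot cross an intact envelope and plasma membrane in 30 minutes. Any breach large enough would also admit propidium iodide, which is over 200 times lighter and stains within minutes, so those cells are gated out. Tagged VapA released by lysis could bind neighbours, but roughly 1% lysis would supply each with at most about 1% of a cell's content, before washing.

Antibody could also stick to the capsule or lipid-rich wall. Retention of 0.1% would mean about 700 molecules per cell, perhaps enough for a small shift above autofluorescence. Because the envelopes are alike, that shift would affect both stained strains equally.

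The tagged strain's live-singlet histogram should therefore overlie the stained untagged one, with both at or slightly to the right of the unstained peak. The untagged strain is the proper baseline, and any tag-dependent bright events should be largely confined to the excluded, propidium-positive population.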